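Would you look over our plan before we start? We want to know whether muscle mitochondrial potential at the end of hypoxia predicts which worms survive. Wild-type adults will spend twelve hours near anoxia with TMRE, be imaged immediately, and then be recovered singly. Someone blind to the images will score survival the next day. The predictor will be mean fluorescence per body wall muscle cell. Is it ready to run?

Biased survival scoring would be most reviewers' first thought, and your blinded scorer answers it.

Look instead at the predictor, which gathers all the label in a cell after an injury that may differ from animal to animal. If injury leaves deposits that also become labelled, the reading blends the function you want with the amount of deposit. A correlation could then come from either, or the two could offset each other.

In your worms, the deposits are mitochondrial protein aggregates, which appear well before cell death and need no mutation or transgene. TMRE stains them as puncta, and we don't know whether that staining reflects potential at all. A depolarized animal with many puncta could read as well polarized. You might then decide that potential has no bearing on survival, or even that high potential is harmful.

I'd change the analysis so that each worm yields two numbers. Collect unsaturated stacks that resolve spots within mitochondria; ten slices at 63× can suffice. Subtract the background of matched unstained animals and mask the mitochondria, including faint ones. Detect puncta with fixed settings, enlarge them by roughly one resolution width, and delete them from the mask. The median of the remaining pixels in individual slices, normalized to same-day normoxic worms, is your estimate of potential. Puncta per field is the second number. Since polarized fragments can resemble aggregates, try the detector on an aggregate reporter strain first, then test each number against survival separately.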